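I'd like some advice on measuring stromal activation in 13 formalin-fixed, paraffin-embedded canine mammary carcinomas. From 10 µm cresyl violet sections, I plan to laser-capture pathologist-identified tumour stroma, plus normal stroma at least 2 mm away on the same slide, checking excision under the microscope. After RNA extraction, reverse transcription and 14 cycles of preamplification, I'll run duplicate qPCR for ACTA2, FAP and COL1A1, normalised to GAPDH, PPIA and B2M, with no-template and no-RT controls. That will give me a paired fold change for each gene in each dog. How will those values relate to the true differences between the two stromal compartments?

My first thought is whether carcinoma cells could enter the tumour stroma captures and supply the marker RNA. To create a false increase, they would need to be numerous or express these genes more strongly than stroma does. Carcinoma cells generally express far less COL1A1 and FAP, so a few would mainly add reference RNA and slightly reduce the fold change. Myoepithelium, often prominent in canine mammary tumours, does express ACTA2, but pathologist-guided capture with checked excision should keep its contribution small.

I also wonder about formalin damage and preamplification, since both affect assays unequally. Here each gene is compared with itself in tissue from the same slide, so those biases should largely cancel. With short amplicons, 14 cycles is routine, although a barely detectable normal-stroma signal would make that dog's ratio imprecise.

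Then I consider the references. GAPDH can rise with hypoxia and B2M with inflammation. A twofold shift in one moves the geometric mean of three by only about 26%, which matters for marginal changes but would not explain a severalfold difference.

I therefore expect the values to track the true differences in direction and approximate size, with activation most likely appearing as ratios above one. They describe expression relative to reference RNA across each whole compartment, so they reflect both cell composition and expression per cell. I would proceed as planned, analyse the paired ΔΔCq values, and report a lower bound wherever a marker is undetected in normal stroma.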